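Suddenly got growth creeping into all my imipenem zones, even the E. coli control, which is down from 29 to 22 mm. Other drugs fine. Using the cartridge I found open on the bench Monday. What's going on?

That cartridge has almost certainly lost potency. Imipenem is particularly sensitive to moisture and warmth, and 22 mm is well below the CLSI range of 26 to 32 mm for E. coli ATCC 25922. Normal zones for the other drugs argue against an agar or inoculum problem.

1. Take the cartridge out of use and hold your imipenem results.
2. Get a sealed, in-date cartridge from cold storage. Let it reach room temperature for one to two hours before opening, so condensation doesn't form on the disks.
3. Put an old and a new 10 µg disk on the same 0.5 McFarland control lawn and incubate overnight at 35°C. If only the new disk is in range, you have confirmed the cause.
4. Repeat every isolate tested with the old cartridge, ideally in the same run to save a day. Review anything already reported, since weak disks give false resistance and may have changed treatment.

If the new disk also reads small, try another lot or shipment and check the storage temperature log. Use an MIC method for urgent isolates meanwhile.

Keep stock frozen if the label allows, and refrigerate the working cartridge in a sealed container with desiccant. Date it on opening and replace it after about a week.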